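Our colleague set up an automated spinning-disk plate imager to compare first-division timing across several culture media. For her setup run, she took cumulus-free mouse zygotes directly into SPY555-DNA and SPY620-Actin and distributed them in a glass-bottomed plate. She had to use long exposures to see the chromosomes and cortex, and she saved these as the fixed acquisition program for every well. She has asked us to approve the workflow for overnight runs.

The most useful change is to remove the zona pellucida before staining. Leaving it on seems harmless because it is porous and the probes are small, but mouse zygotes are reported to label much more strongly without it. Compensating with long exposures all night could alter the very timing she wants to measure. We recommend this sequence.

1. Place a few cumulus-free zygotes in acid Tyrode's. Keep them in view and recover them as soon as the zona has dissolved.
2. Rinse them immediately in several successive KSOM drops. Pipette softly, as they now stick and damage easily.
3. Label them in 500 µL KSOM with 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin for 1.5 hours at 37°C in humidified 5% CO₂. Leave off the oil, which reportedly makes staining less consistent. These amounts are working values.
4. Wash them into their assigned medium containing each dye at 1:1,500. Transfer them to the wells, and only then overlay with mineral oil.
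5. Rebuild the acquisition program on zygotes prepared in exactly this way, allowing headroom for chromosome condensation. The saved program may saturate them and deliver needless light.
6. Check the benefit, which rests on a qualitative account from one laboratory. Stain intact and stripped siblings together and image them at identical, unsaturated settings. For each channel, calculate gain = (zona-free intensity − background) / (intact intensity − background).
7. Compare mitotic timing and cleavage with unstained controls of both kinds. A delay in unstained stripped embryos points to the removal procedure, while a further delay in stained, imaged ones points to dye or light.

If some wells must contain intact zygotes, she should pilot both preparations, set the shared exposure on the brighter one, and confirm that the dimmer one can still be scored. Failing that, she needs separate settings. Brightness differences between the two preparations should not be read as effects of the media.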